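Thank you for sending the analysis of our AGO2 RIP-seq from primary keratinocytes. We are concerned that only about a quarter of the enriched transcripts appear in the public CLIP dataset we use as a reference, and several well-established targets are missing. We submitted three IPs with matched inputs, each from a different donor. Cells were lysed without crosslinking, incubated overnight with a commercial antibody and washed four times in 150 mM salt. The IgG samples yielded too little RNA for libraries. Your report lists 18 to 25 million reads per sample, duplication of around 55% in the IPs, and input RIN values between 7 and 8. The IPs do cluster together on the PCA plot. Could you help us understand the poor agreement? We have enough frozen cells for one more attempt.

The likeliest explanation is that the two experiments measure different things. Native RIP enriches whole transcripts in stable complexes, whereas CLIP maps crosslinked sites, and targets vary with cell type. A quarter overlapping need not mean failure. Overnight incubation may also have allowed complexes to dissociate or reassort, with mild washes retaining background. The duplication suggests modest library complexity, which could hide weaker targets. Your depth and RINs are adequate, although PCA clustering does not establish specificity.

Before using more cells, we would restrict the comparison to genes expressed in both systems, model IP against input paired by donor, and check that the missing targets are present in your inputs. The most useful test is whether enriched transcripts favour 3′ UTR seed matches to abundant keratinocyte miRNAs, such as miR-205 and miR-203, controlling for UTR length. If so, the data are probably usable.

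If not, pilot the repeat in HaCaT or other expendable cells. Use a RIP-validated antibody, RNase inhibitor, a two-hour incubation at 4 °C and five washes, including two at 300 to 500 mM salt. Confirm AGO2 recovery by western blot, and miRNA and target enrichment over IgG by qPCR, since low IgG yields are normal. Then process the donors with low-input, UMI-based libraries. Choose eCLIP instead only if you need binding sites and have enough cells to crosslink.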